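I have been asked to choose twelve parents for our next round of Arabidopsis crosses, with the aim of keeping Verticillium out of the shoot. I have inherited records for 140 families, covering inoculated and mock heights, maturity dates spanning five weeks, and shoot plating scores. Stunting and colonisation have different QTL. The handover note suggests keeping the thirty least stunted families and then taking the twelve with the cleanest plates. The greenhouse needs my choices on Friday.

That first cut is supposed to be neutral for colonisation, but different QTL do not guarantee it. Both traits may follow development time. In this host, slow families can lose more height while carrying less fungus, so I could discard my best parents before looking at their plates.

1. I will take development time, D, from days to maturity in mock plants. Infection hurries slow families most, which distorts the inoculated dates.

2. I will divide mean inoculated height by mean mock height to get H, so that inherited shortness does not count as disease.

3. I will check that colonisation, C, was scored at a common stage, such as first mature fruit. Shoot invasion starts around flowering, so one harvest date could flatter late families.

4. The deciding calculation is r(H,D) × r(C,D), the correlation expected through timing alone. If both terms are moderately negative, I should expect about +0.3. Keeping the least stunted families would then mildly favour fungal spread.

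5. I will see what is left using the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], with an interval from bootstrapping families. A remainder near zero would fit the timing explanation without proving it.

6. I will treat each experiment separately and book a repeat in another season with shared reference lines, since stunting ranks can reverse.

7. I will compare both sets of QTL with those for D, remembering that overlap could be linkage or pleiotropy. If the H loci do not repeat, I will map inoculated height without the genetic dwarfs and check that those loci are absent in mocks.

The expected direction rests on little evidence, so our own correlations take priority. For Friday, I will rank all 140 families directly on colonisation, with height retention and maturity listed as separate criteria.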